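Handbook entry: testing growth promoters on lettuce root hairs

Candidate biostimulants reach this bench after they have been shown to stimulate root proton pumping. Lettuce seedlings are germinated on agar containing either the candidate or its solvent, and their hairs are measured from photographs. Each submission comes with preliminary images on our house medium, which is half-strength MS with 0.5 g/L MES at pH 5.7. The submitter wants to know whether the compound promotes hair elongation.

1. Run treated and control seedlings on 10 mM MES (2.13 g/L monohydrate) as well as house medium. Stimulated roots can acidify the house recipe enough to shorten their hairs, making a promoter look like an inhibitor.
2. Bring both media to pH 5.7 with KOH and balance their potassium, because the extra buffer requires extra base.
3. Include untreated seedlings on plates spanning pH 5.7 to 5.0. These reveal how lettuce responds to acid alone, which needs checking because the approach comes from a few Arabidopsis pump mutants.
4. Photograph all groups at the same age and measure several hundred hairs in each. Use plates as replicates, since seedlings on a plate share their treatment.
5. Subtract control length from treated length on each medium and test the treatment-by-buffer interaction. Shortening that is lost or reversed at 10 mM suggests that acidified agar was responsible.
6. Check the pH next to treated roots, because 10 mM may be insufficient. If it has dropped, increase MES while making sure that controls still grow normally.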